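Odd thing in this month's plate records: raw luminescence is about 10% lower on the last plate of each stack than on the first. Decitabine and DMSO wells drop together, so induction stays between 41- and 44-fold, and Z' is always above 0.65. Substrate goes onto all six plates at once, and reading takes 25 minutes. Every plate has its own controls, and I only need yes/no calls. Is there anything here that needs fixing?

No, nothing needs fixing. A 10% drop over 25 minutes fits the normal decay of a glow luciferase signal, as the last plate waits longest after substrate addition.

Because decitabine and DMSO wells fall in proportion, the effect cancels when you normalize to each plate's own controls. With 41- to 44-fold induction and Z' above 0.65, you have ample margin for yes/no calls. Keep calling hits from those normalized values rather than raw counts, and carry on as you are.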